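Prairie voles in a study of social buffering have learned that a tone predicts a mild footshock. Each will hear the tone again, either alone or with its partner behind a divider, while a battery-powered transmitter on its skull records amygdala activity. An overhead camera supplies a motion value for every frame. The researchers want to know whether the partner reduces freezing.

Start with what produces a motionless frame. A frightened vole freezes, but a burdened one may also rest its transmitter against the floor or wall. Ignoring ordinary rest, measured immobility is therefore I = F + A, where F is clear freezing time and A is time spent still and propped.

An unknown fraction q of A is also freezing, so true freezing is F + qA. A motion threshold assumes q = 1, and deleting propped bouts assumes q = 0. Human scorers cannot supply q, because both states look alike. The video only places freezing between F and F + A.

The remedy must therefore make A small before testing. Film habituated, unconditioned voles from the side for a session's length, with and without transmitters. If the device causes propping or adds immobility beyond daily variation, lighten or support it and repeat. In the experiment, check the partner effect at both bounds. If A stays large, measure freezing in separate, unequipped voles.

The evidence is qualitative and comes from mice, so your pilot must establish whether voles are affected.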